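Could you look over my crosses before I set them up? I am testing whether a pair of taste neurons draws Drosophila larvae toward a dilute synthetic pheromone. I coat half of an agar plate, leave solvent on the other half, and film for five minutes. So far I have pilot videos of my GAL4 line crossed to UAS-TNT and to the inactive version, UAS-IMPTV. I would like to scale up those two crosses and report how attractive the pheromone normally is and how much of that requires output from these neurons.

Add larvae that express neither toxin, and take normal attraction from them. IMPTV cannot cleave synaptobrevin, but expressing it can still weaken a behavior, leaving animals somewhere between normal and silenced. Your two crosses could therefore make a good attractant look mediocre. Indirect toxicity is the suspected reason, although it is unproven.

1. Make the baseline by crossing UAS-TNT to the stock carrying your driver's empty landing site. Match the genetic backgrounds of all crosses.
2. Use these larvae for a dose-response curve and pick your dose from it. Attraction may peak at a low dose, and very high doses can make neutral compounds attractive.
3. Test baseline, IMPTV and TNT larvae in the same sessions, with driver-only larvae to reveal any GAL4 effect. Keep the IMPTV cross, because without it you might credit the whole loss to silencing.
4. For each plate, calculate (time on pheromone − time on solvent)/total time. Treat plates as replicates, and call the baseline, IMPTV and TNT means B, I and T.
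5. Obtain Tukey confidence intervals for B − T, the total deficit, B − I, the loss without cleavage, and I − T, the further loss from synaptic block. That last reading assumes comparable expression of both toxins.

Report B as normal attraction. If B − I is small with a tight interval and both exceed T, silencing explains the deficit. A nonsignificant test alone is insufficient. If B > I > T, call I intermediate and say that silencing contributes while some loss may be nonspecific. If I and T are equally depressed, you cannot assign the loss to silencing.

Should I come out low, test UAS-IMPTV without the driver. A deficit there suggests the insertion, leaky expression or background. Finally, confirm the neurons' role with another silencer or cell-specific rescue of a sensory mutant.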